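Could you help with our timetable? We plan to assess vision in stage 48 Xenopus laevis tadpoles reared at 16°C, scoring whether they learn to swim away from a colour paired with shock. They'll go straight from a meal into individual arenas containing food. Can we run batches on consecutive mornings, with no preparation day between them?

You're inferring sight from behaviour, so an animal could see perfectly and still fail some other demand of the task. That becomes a problem when its condition works against that demand. Enzymes that activate amino acids can similarly look dead in an isotope exchange assay, probably because it requires them to run backwards too. With tadpoles, the concern arises in following a rotating pattern: satiated animals often seem to swim too little to be scored, so they are fasted for about 24 hours.

Your task, however, is learned avoidance, where practical experience points the other way and hungry tadpoles fail to learn. Your routine already supplies the state they need. Book consecutive mornings, feed each batch directly before training, and keep food in every arena throughout.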